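The crystal violet assay is meant to measure how much biofilm bacteria build. Its dye is dissolved from the entire well, including both the floor and a ring at the waterline. If the floor supplies a tenth of the signal and triples, the total gains only 20%. Any sum mutes a change in one of its smaller terms.

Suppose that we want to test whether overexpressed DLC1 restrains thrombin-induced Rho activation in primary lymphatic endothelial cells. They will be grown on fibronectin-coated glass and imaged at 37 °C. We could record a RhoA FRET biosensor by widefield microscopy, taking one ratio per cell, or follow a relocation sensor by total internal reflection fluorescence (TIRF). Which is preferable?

One ratio per cell averages over regions that need not respond alike, and the unaffected ones pull any difference toward zero. The basal membrane stands in for the well's floor, and everything above it for the ring. Widefield FRET would probably understate inhibition, making DLC1 look weak.

TIRF is preferable. DLC1 can block basal Rho activation in primary endothelium without reducing total RhoA-GTP, although this needs confirming in lymphatic cells. Express dT-2xrGBD, which binds endogenous active Rho, at the lowest level giving a clear control response. Image every 10 seconds and scale each trace to its prestimulus mean. If DLC1 inhibits there, its trace should remain level at 2 minutes while GFP and catalytically dead controls rise.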